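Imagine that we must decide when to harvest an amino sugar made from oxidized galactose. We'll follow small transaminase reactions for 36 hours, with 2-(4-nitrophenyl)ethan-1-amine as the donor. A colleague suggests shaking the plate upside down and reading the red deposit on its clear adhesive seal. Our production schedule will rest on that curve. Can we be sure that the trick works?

Yes, it works. The precipitate forms a see-through layer, and absorbance at 440 nm tracks product about linearly from 0.1 to 1.0 mM. Some transaminases can be followed on this sugar for all 36 hours. Whether an upright plate would do equally well remains open.

So flip the plate upright, read, and flip it back. Never resuspend and change the seal, because your accumulated signal leaves with it. We'll calibrate with completely consumed pyruvate, keep our samples inside that range, and harvest where the curve levels off.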